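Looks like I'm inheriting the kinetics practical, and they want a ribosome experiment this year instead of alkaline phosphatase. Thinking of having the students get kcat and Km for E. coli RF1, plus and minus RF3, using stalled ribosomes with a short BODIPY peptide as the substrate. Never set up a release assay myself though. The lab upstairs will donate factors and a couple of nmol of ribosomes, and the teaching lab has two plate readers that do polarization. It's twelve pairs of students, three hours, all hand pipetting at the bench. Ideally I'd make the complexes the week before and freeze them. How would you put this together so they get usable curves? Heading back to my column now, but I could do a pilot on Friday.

I'd have them measure RF1 turnover with and without RF3 at one substrate concentration. Km is likely to be low enough that polarization gets noisy, and single-turnover release is too fast for hand pipetting. With catalytic RF1, release takes minutes, and RF3 speeds it up by recycling RF1.

Ask upstairs for mRNA, initiation factors and BODIPY-Met-tRNA too, or ideally finished complexes, since making them is most of the work. The simplest substrate has a stop codon directly after the start, while a longer peptide needs elongation factors and more tRNAs. Pellet through sucrose, snap-freeze single-use aliquots and store at -80°C. A week should be fine.

Start with 20 µL in black, nonbinding, low-volume 384-well plates, containing 50 nM complex, 0.3 or 1 nM RF1, and either zero or 1 µM RF3. Use 50 mM HEPES pH 7.5, 70 mM ammonium chloride, 30 mM KCl and 7 mM magnesium chloride, with 1 mM GTP, 3 mM PEP and pyruvate kinase. Include a well without RF1 for background and one with 1 µM for complete release. In duplicate, that's twelve wells per pair and about 150 pmol for the class, leaving plenty for losses.

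Set both readers to 30°C and prewarm the plates and mixes. Near 20°C, ribosomes appear to wait tens of seconds after peptide release before RF3 can recycle RF1, so its effect may be only about twofold and rates will drift with the room. At 30°C that wait is about a second. If the readers can't heat, use 2 or 5 nM RF1 and record the temperature.

Have students start reactions at the reader with a multichannel, then read every 20 to 30 seconds for 20 minutes with fluorescein filters. Two pairs per run means three runs per reader, or about 90 minutes with changeovers. They convert falling polarization to product using the controls, then divide the initial slope by RF1 concentration for apparent turnover.

On Friday, use a frozen and thawed aliquot, check that it survives three hours on ice, and try 0.1 to 10 nM RF1, aiming for half release in about five minutes with RF3. Compare room temperature with 30°C, since the wait may differ for your substrate. Also try 10 to 200 nM complex with 0.2 nM RF1. If rates clearly rise and saturate, give each pair one concentration and pool the class data for kcat and Km. Save the pilot curves for anyone whose wells fail.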